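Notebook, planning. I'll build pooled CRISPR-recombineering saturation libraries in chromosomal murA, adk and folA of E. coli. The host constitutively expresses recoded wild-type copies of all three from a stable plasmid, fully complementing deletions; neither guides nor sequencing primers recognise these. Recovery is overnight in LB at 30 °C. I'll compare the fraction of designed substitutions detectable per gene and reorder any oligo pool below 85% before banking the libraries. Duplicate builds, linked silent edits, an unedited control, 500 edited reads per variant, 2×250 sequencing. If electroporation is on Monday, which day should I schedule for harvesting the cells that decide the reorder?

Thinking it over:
Overnight recovery puts the first possible harvest on Tuesday, so I need to decide whether those cells will fairly represent what the oligo pools delivered. All three genes are essential, and ordinarily I'd worry that damaging substitutions would vanish during outgrowth, making a good pool look incomplete. Here, though, the plasmid supplies MurA, Adk and FolA constitutively and fully complements deletions. A dead chromosomal allele should grow about as well as a silent one, so I have no reason to rush a sample on Monday before selection acts.

Could the rescue fail for particular variants? The guides don't recognise the recoded copies, so cutting won't remove them, and the plasmid is stable. A mutant protein could interfere with the wild type, but these enzymes work as monomers, which leaves little scope for poisoning a complex. An occasional toxic substitution is possible, though hardly enough of them to drag a gene's coverage below 85%.

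I also need to ask whether Tuesday is too early. Freshly recombineered cells can carry a mixture of edited and unedited chromosomes, and growth is slower at 30 °C. Still, a night in LB allows several divisions for segregation, and I'm scoring whether each substitution is present, which doesn't demand pure clones or settled frequencies. Extra passages would mostly add drift and another bottleneck.

That leaves detection. My primers ignore the rescue copies, so those won't swamp the reads. The linked silent edits distinguish designed changes from sequencing errors, and the unedited control gives me the background. At 500 edited reads per variant on average, even one at a tenth of the typical abundance should appear about fifty times. Duplicate builds will help separate a poor electroporation from a consistently deficient pool.

I'll harvest on Tuesday, straight after the overnight recovery, and apply the 85% rule to those cells as planned. I'm confident that lost gene function won't be what triggers a reorder in this host.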